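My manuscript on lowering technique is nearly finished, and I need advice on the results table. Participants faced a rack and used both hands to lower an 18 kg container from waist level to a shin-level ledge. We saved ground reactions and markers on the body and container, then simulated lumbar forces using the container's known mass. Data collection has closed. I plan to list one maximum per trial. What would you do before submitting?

I would replace that single maximum with separate early, middle and late values. While the rack still bears part of the container, a mass-based simulation charges all of it to the hands. That can exaggerate peaks by as much as a quarter and pull them towards the ends of the movement.

Find pickup and placement from the container's height, bearing in mind that it can move before it is fully supported. Cut that interval into quarters and mark peaks in the outer two as provisional.

Now plot the vertical pelvis residual, the fictitious force reconciling your model with the measured ground reactions. Its maximum and root-mean-square should each be below 5% of the corresponding value for net external force. Concentrate on the maximum, since the average may pass anyway, and flag lumbar loads that coincide with spikes.

Describe unverified peaks as uncertain in magnitude and timing, and probably high. The middle half is firmer but cannot stand in for the maximum. Findings vary across laboratories, so let your own residuals guide you and apply no blanket correction.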